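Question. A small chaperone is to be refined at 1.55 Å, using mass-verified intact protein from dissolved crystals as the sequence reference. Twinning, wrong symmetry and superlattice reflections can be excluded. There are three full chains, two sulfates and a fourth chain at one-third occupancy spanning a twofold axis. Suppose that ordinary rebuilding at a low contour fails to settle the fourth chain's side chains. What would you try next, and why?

Model answer. Proteolysis might be blamed, but the crystallised protein is intact.

The important feature is that symmetry places two partial molecules in one location. Whenever exclusive states are averaged, their signals add, and greater sensitivity reveals more of both without telling which is which. Here the fourth chain is mixed with its mate, so persevering risks wrong rotamers and spurious waters.

I would rebuild in an artificial cell three times as long, choosing the axis, say a, along which chain, mate and vacancy pack cleanly within the space group. It holds the fourth chain once and the others in triplicate, all at full occupancy. After reindexing as (3h, k, l), I would extend the existing free-R flags to unmeasured reflections, because REFMAC5 then fills them with calculated terms, separating the two molecules.

Each round needs identical regenerated copies of the ordered chains, NCS restraints and rotamer validation, as the map is largely model-derived. Finally I would collapse to the measured cell, restore 0.33 for the fourth chain and its solvent, refine once against the original data, and check R-free before depositing.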